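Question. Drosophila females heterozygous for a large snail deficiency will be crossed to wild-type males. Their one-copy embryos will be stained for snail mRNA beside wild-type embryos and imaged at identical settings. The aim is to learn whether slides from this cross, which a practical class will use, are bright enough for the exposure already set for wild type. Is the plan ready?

Model answer. A broad lesion can disturb several processes, so its outcome may be wrongly assigned to just one. Eliminating a retrotransposon's integrase, for instance, stops integration but also removes the protein's noncatalytic support for recombination. Here, deficiency mothers may boost the embryos' snail expression, probably by laying altered eggs, which would exaggerate an estimate of dosage compensation.

That error arises only when the signal is attributed to copy number. The class needs to know how bright these particular embryos are, whatever the reason, and any maternal boost will be present in its slides too.

The plan is ready. Stain the two groups together, image them, and keep the exposure if the snail domain is clearly visible in both.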